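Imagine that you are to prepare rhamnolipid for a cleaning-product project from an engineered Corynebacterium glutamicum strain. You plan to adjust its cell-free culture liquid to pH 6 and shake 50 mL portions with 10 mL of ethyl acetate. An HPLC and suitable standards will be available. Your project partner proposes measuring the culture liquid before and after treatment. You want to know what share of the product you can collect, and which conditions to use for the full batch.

Question 1. Why might your partner's measurements give the wrong share?

Answer. They show only what has left the water. In recombinant Pseudomonas putida making mainly mono-rhamnolipid, extraction of acidic supernatant at this ratio removes nearly all of it from the water, yet about a third to three quarters does not reach the clear solvent. A layer called an interphase forms between the liquids. The effect is not established for your organism, but it is large enough that you should check for it by measuring the solvent directly.

Question 2. What should you do at the bench, and what should you calculate?

Answer. Save some starting supernatant. Prepare three 50 mL portions at pH 6 and three at pH 3, the pH that gives the least interphase with P. putida, although a third or more is still lost there. Add 10 mL of ethyl acetate to each, shake for 30 minutes at 250 rpm and room temperature, and centrifuge. Separate the clear solvent, water and interphase, and extract the interphase with acetonitrile. Measure the volume of each liquid and run HPLC on all of them, including the starting sample. Each mass is concentration multiplied by volume. Your share is the mass in the clear solvent divided by the starting mass. Add up the three fractions too, and check your volumes and calibration if they come to less than you put in.

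Question 3. How should the results guide the full batch?

Answer. Go by the recovered mass, since a cleaner boundary does not always mean more product. Finding rhamnolipid in the interphase would tell you where it went, without showing that proteins trapped it or that free solvent was too scarce. In that event, save the layer and try re-extracting it or using more solvent, treating both as unproven options. Run the batch at pH 6 if that puts nearly everything in the clear solvent. If it does not, use whichever of the two pH values collects more.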